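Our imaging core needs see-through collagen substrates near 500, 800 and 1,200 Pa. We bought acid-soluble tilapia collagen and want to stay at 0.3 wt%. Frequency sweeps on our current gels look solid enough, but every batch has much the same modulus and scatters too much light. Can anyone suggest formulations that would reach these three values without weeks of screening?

Try direct chemical gelation with 37, 53 and 77 mM EDC, paired respectively with 3.7, 5.3 and 7.7 mM NHS. All are final concentrations.

Notice that NHS:EDC stays at 0.1. The tempting screen uses a ratio of 0.5 and doubles EDC upward from a few millimolar. That ratio spoils the linearity you need for choosing doses, and everything up to 10 mM is too dilute to make a usable substrate. At 0.1, you get about a tenfold stiffness range between 22 and 100 mM, after which the curve levels out.

Start with collagen at pH 3 and do not neutralize it, or you will encourage light-scattering fibrils. Make up the reagents in aqueous NaCl, matching salt between batches. Chill both solutions, combine, shake about 20 times and spin for one minute at 1,000 rpm and 4 °C. Cast immediately, leave overnight at 25 °C, then give six PBS washes of 40 minutes.

My suggested doses are only estimates from one collagen source. Measure 22, 50 and 100 mM gels yourself and interpolate between adjacent readings.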